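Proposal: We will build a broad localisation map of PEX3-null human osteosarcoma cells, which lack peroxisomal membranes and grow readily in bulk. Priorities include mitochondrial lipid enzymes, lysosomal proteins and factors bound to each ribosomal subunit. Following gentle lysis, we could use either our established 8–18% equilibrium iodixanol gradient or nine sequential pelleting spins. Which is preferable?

Review: A map based on density will blur any compartments that band alike, so the priorities need considering pair by pair. Lipid enzymes bring to mind mitochondria and peroxisomes, which can run close together on this gradient. Stepped pelleting can resolve them better, probably through size, although results are mixed across laboratories and need checking with markers in cells that have both.

That confusion requires peroxisomes to be present. These cells have none, not even empty membrane remnants, so there is no peroxisomal band to mistake for the mitochondrial one.

Use the established gradient. It offers higher overall resolution and distinguishes the ribosomal subunits, whereas lysosomes and mitochondria are among the weakest pairs for pelleting. Allow about four times the cells and three times the fractionation time, and validate the map with your ordinary marker set.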